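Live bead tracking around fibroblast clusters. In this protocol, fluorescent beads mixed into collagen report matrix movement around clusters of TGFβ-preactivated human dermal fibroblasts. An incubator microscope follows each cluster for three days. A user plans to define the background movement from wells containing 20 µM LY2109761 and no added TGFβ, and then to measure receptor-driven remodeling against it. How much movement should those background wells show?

Expect active remodeling, above that in vehicle wells. At 20 µM, LY2109761 makes these clusters remodel collagen through MEK–ERK without added TGFβ. Subtracting that movement as background would understate the receptor's contribution.

1. Use vehicle without TGFβ as the baseline, because it contains no drug-driven movement. Match DMSO across wells at no more than 0.2%.
2. Track beads at 20, 6.7, 2.2 and 0.74 µM, adding inhibitor 90 minutes ahead of TGFβ and comparing displacement at 72 hours. The series is needed because suppression at low doses disappears above roughly 10 µM.
3. Retain the inhibitor-only wells as a separate control, since movement beyond vehicle there identifies stimulation by the drug.
4. Evaluate displacement dose by dose. SMAD and viability checks cannot make the choice, as both 2 and 20 µM pass them.
5. Use 2 µM for the receptor-blocked condition, because it suppresses remodeling in these cells, and report how close it comes to baseline.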